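Contrast CT is meant to make a tumour stand out from neighbouring organs. In mice with spontaneous pancreatic tumours, the agent Fenestra LC mostly shows blood vessels after an hour. By the next day it has gathered in patches of the tumour, although nobody knows what retains it.

Fertility experiments offer a second case. Some mutant mice respond weakly to progesterone, so the uterus becomes receptive about a day late. An implantation signal given on the standard day fails, although the same dose can work the following day. These systems share no known mechanism, but both are underrated when tested before a slow process has finished.

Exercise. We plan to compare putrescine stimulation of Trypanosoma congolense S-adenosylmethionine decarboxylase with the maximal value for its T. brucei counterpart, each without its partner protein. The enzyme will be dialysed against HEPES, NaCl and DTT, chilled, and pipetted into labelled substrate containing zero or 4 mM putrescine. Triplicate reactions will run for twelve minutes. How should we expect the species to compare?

Solution. An unfamiliar system's first few minutes are being set against another system's final level. If the response takes time, that comparison creates a difference even between identical systems. Mixing with putrescine matches the contrast injection, and stopping at twelve minutes matches the one-hour scan. Like the signal sent to the mutant uterus, substrate may arrive before its recipient is primed. We should therefore suspect that T. congolense will look less responsive than it is, suggesting a false species difference.

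The T. brucei enzyme appears to need prolonged contact even with millimolar putrescine. Two hours at 37°C reportedly activates it fully and leaves the basal rate alone. To see whether its relative behaves likewise, warm both arms without substrate for 0, 30, 60, 120 and 180 minutes, then add substrate for a short assay. A lag should appear as a stimulated rate that climbs with preincubation. Compare species at the plateau, provided that the putrescine-free rate has not fallen.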